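When is a height not just a height? A scanning ion-conductance microscope traces a surface with a hovering pipette, which rides closer over strongly charged regions. Those regions look too low, so a weakly charged film lying on them looks too thick. Any reading that responds to two properties can mislead when the things compared differ in both.

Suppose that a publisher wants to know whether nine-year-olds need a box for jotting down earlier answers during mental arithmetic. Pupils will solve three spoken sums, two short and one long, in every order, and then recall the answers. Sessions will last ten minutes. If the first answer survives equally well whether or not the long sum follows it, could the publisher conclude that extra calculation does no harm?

Recall is the apparent height here, and forgetting during later work is the thickness we want. The counterpart of charge is the sum that produced the answer. Whenever the long sum comes later, the first answer comes from a short one. Whenever it does not, the first answer comes from the long sum itself.

That matters because children remember answers to multi-step sums less well, even with position balanced, and although an answer's wait begins only once it is computed. Running totals may compete with it, but that is untested. A tie could therefore reflect two losses cancelling, and pupils might be denied a useful box.

The publisher should measure the two losses separately. Use all eight sequences of short and long sums, including all short and all long. Compare first answers from short and long sums followed by the same work to obtain the own-sum cost. Then hold the first sum's length constant and compare zero, one and two later long sums to obtain the forgetting.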